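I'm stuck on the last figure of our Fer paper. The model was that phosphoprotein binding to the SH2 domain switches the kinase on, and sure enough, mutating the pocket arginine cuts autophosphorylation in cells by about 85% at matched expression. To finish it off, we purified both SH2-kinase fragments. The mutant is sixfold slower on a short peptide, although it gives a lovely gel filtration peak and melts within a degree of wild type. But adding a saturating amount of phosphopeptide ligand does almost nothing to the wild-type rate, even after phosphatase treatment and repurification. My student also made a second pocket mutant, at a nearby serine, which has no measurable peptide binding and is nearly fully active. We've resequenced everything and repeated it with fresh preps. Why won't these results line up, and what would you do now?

Your results do line up if the arginine substitution impairs catalysis independently of ligand binding. The mutant is sixfold slower with no ligand added, ligand barely stimulates wild type, and the serine mutant loses binding but stays active. A sixfold drop is also about 83%, enough to account for your cellular result. Together, these argue against the proposed switch, at least in this fragment.

Most likely, the arginine helps maintain the SH2 conformation that supports the kinase domain. In the close relative Fes, the SH2 domain packs against the kinase N-lobe and stabilises its active state. Replacing the pocket arginine can perturb that SH2 surface even without ligand, and need not change gel filtration or melting temperature.

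That needs checking in Fer. Compare ligand-free ¹H-¹⁵N HSQC spectra of all three ¹⁵N-labelled SH2 domains under identical conditions, obtaining backbone assignments if needed. Map shifted or missing peaks onto a model based on active Fes. Interface changes unique to the arginine mutant would support this explanation, though they could reflect altered charge nearby and do not prove a weaker contact.

Meanwhile, I would put the serine mutation into full-length Fer and compare it with wild type, the arginine mutant and a kinase-dead control in cells. Use near-endogenous expression, ideally without endogenous Fer, which could oligomerise with and phosphorylate your mutants. Measure activation-loop phosphorylation and a substrate such as cortactin, with and without stimulation.

If the serine mutant behaves like wild type, binding is dispensable for those readouts. If autophosphorylation is normal but substrate phosphorylation falls, the pocket serves substrate targeting. If both fall, binding matters in cells, perhaps through recruitment, clustering or regulation that needs the missing F-BAR region. Only then would I pursue localisation and ligand activation of full-length protein.

Alongside this, check that the serine mutant fails to pull down phosphoproteins from pervanadate-treated lysate, since weak residual binding could suffice in an oligomer. Also confirm that wild type binds your peptide in kinase buffer and has not rephosphorylated before you measure its rate, which could hide stimulation.

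I would build the last figure around binding, catalytic rate and cellular phosphorylation for both mutants, adding the shift map if you can get NMR time, and revise the model to match. Present disturbed SH2-kinase coupling as the likely explanation. If reviewers want it tested further, an interface mutant that retains peptide binding, guided by the Fes structure, or hydrogen-deuterium exchange would be the next step.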